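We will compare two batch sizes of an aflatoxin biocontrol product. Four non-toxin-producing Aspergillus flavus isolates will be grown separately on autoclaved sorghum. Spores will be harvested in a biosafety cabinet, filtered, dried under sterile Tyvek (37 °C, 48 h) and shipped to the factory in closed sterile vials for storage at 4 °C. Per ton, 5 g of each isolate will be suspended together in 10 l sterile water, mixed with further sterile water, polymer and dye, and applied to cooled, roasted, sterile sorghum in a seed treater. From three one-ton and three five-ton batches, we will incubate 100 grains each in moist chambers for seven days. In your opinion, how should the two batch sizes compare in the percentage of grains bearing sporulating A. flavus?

I'll start with the dose. At roughly ten billion spores per gram, 20 g spread over some 30 to 40 million grains gives several thousand spores per grain. Five-ton batches get the same rate, and only a few viable spores need to reach each grain.

Could the handling erase that margin? Dry conidia repel water, so they may float, clump or cling to vials and tanks, but the polymer and tumbling help spread them, and even a 90% loss leaves hundreds per grain. They tolerate drying at 37 °C and refrigeration well. Ordinary biocide-free polymer and dye should neither kill nor seal them in. Roasting prevents sprouting while leaving the food supply, the grain is cooled before coating, and the added water is too little to start growth.

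I also wonder about bacteria or wild fungi entering at the factory, since wild A. flavus would look the same. To alter the score, they would have to suppress thousands of spores or colonize many missed grains. With sterile grain and water and contained spore handling, neither is likely.

I expect both batch sizes to give essentially 100% of grains with sporulating A. flavus by day seven, with no meaningful difference between them.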